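A naive B cell can score higher on the gene signature for memory cells than on its own. Why? Single-cell software scores a signature by subtracting control genes from its markers, and highly expressed markers get poorly matched controls. Each signature thus carries a bonus or penalty unrelated to identity. Any score can hide an ingredient like that.

Now take a problem in optical brain imaging.

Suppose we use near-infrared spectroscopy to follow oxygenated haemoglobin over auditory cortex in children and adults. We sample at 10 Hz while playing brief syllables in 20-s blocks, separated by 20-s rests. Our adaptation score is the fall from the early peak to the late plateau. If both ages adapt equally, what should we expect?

Notice that the late reading has a history which the early one lacks. Whatever lingers from previous events enters the score, and a group with more of it earns a bonus.

Here, the ages correspond to the signatures, and the bonus would come from the undershoot, the dip following each response. In fMRI, these dips accumulate, lowering the plateau while largely sparing the first peak. Whichever group dips further seems to adapt more. For our optical signal this is only a suspicion, but we cannot count on equal scores.

The cell biologist can choose better controls. Our extra ingredient belongs to the physiological response itself, so we must measure it. Average three windows, starting with the fMRI values of 4–6, 12–20 and 26–30 s after onset and adjusting them on the pooled timecourse. The third captures the post-block dip. If the early peaks agree and the higher plateau comes with a shallower dip, undershoot could explain the gap. Compare children and adults matched on that dip before calling it adaptation.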